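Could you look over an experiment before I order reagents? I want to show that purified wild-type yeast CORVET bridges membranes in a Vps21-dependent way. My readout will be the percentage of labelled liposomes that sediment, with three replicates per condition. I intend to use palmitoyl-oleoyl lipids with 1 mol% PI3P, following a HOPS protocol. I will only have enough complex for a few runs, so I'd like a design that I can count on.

Change both the PI3P level and the acyl chains. Yeast CORVET needs high PI3P in a suitable background, whereas HOPS is far more tolerant. Your planned liposomes could give you nothing with perfectly active protein, and adding PI3P alone won't rescue a palmitoyl-oleoyl mixture.

First, mix 10 mol% PI3P with 37.6 mol% dilinoleoyl PC, 18 mol% dilinoleoyl PE, 18 mol% soy PI, 4.4 mol% dilinoleoyl PS, 2 mol% dilinoleoyl PA, 8 mol% ergosterol, 1 mol% dipalmitoyl CDP-diacylglycerol and 1 mol% fluorescent PE. Include everything, because a stripped-down dilinoleoyl PC/PE background also fails.

Second, prepare 100 nm liposomes bearing one GTP-loaded, prenylated Vps21 for every 1,000 lipids. Leave a portion without Rab.

Third, combine 0.17 mM lipid with 100 nM CORVET, hold at 27 °C for 10 minutes and spin. Run the Rab-free liposomes with CORVET, and the loaded liposomes with buffer, at the same time. Claim Vps21-dependent tethering only for signal that exceeds both.

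If you later want less PI3P, test your level beside 10 mol% in the same background, balancing with PC. Use a single protein batch, with replicates and both controls for each level. Equal tethering well above the controls lets you keep the lower amount, while a clear advantage for 10 mol% means staying there.

Can you count on it? The recipe does support tethering by active wild-type yeast CORVET under these conditions, but it cannot guarantee that your materials are sound. If nothing tethers, examine the lipid quality, the Vps21 loading and whether the complex is intact. It also isn't established for other vesicle sizes, Rab densities or protein concentrations, so keep those as given. With protein in short supply, spend your first run on the complete dilinoleoyl mixture at 10 mol% PI3P.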